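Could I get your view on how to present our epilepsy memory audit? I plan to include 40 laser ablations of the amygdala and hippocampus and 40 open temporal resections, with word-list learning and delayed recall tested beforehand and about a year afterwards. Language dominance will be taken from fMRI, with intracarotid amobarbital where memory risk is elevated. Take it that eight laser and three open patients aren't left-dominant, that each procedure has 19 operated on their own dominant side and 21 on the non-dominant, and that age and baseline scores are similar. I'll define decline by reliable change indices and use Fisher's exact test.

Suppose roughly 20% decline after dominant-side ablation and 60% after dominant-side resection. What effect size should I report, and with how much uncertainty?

The relevant denominator is 19 per procedure, so each patient moves a rate by about five percentage points. The nearest counts are 4 of 19 after ablation (21%) and 11 of 19 after resection (58%).

Atypical language lateralisation could favour ablation if it protects memory. However, side is already defined by each patient's own dominance, leaving mainly a residual concern about bilateral representation. Proportional allocation would put roughly four atypical patients in the dominant laser group and one or two in the open group. Even if all were completely protected, excluding them would give about 27% versus 63%, leaving the gap almost unchanged. Sampling uncertainty is much larger.

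The main result should be an absolute reduction in decline of about 37 percentage points with ablation, with a Newcombe 95% confidence interval of roughly 6 to 60 points, alongside the raw counts. The corresponding risk ratio is about 0.36 (roughly 0.14 to 0.94), and the two-sided Fisher p is about 0.045. This supports less verbal memory decline after dominant-side ablation, but the size is imprecise, and one changed outcome could take p above 0.05. It should be presented as an observational association, with non-dominant operations reported separately.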